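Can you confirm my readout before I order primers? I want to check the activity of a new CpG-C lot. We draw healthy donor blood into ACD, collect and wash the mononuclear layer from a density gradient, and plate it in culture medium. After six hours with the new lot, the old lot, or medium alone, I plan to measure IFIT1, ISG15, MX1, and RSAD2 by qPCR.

Order those primers. Interferon becomes a doubtful readout when oligonucleotides such as CpG-C or ORN-8L go directly into ACD whole blood for six hours. There they tend to induce IL-1/NF-κB genes, while the small molecules R837 and R848 still induce interferon. Reports on that are mixed, so pilot it if you ever switch to blood.

You are stimulating washed mononuclear cells, in which CpG-C normally induces interferon. Expect your four genes to rise. Normalize to each donor's medium well and compare the lots at matched concentrations.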